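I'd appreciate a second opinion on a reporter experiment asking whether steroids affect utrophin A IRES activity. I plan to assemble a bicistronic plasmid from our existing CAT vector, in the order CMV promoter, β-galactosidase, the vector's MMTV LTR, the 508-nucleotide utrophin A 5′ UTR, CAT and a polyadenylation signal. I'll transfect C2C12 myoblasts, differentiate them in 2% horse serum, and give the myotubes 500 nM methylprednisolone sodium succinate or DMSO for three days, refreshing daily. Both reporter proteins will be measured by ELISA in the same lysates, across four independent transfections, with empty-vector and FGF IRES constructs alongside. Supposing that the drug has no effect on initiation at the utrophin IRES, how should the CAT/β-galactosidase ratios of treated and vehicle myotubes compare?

I start with what a bicistronic assay assumes. The ratio reports internal initiation only if both proteins come from the same mRNA, which requires the DNA between the cistrons to be transcriptionally silent, or at least indifferent to the treatment. The method was built around viral IRES segments strong enough to outweigh a little stray transcription. A weak cellular IRES offers much less margin.

Here the intercistronic DNA includes the MMTV LTR, a complete promoter with glucocorticoid response elements. C2C12 myotubes have glucocorticoid receptors, and 500 nM methylprednisolone succinate, refreshed for three days, should release ample active steroid even with incomplete ester hydrolysis. The LTR will then drive capped transcripts containing the utrophin UTR and CAT, without β-galactosidase. Even if that structured UTR hampers scanning, a modest amount of this RNA could rival the IRES output, and MMTV commonly responds to glucocorticoids by roughly tenfold or more.

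I could also worry about cryptic splicing or a promoter within the UTR, but any steroid response there is speculative and probably small beside the LTR's. Nor would the controls rescue the measurement. If the empty and FGF constructs retain the LTR, they should rise too, by amounts that depend on their leaders and cannot simply be subtracted. If they lack it, the artefact will look specific to utrophin.

So I expect a clearly higher CAT/β-galactosidase ratio in treated myotubes, probably severalfold or more, despite no change in IRES initiation. I would rebuild all the constructs without the LTR, leaving CMV, β-galactosidase, the UTR, CAT and the polyadenylation signal. I would then check for CAT-only transcripts with and without steroid, using a CAT-probed northern blot or 5′ RACE and a construct lacking CMV. An siRNA against β-galactosidase should also lower both proteins equally. Only after those checks would I expect matching ratios and interpret a rise as IRES regulation.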